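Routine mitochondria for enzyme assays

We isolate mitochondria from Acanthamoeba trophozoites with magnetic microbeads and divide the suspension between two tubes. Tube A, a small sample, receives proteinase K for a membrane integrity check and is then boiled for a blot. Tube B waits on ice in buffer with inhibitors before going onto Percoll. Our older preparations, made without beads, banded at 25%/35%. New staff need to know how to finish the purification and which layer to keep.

The standard practice is to harvest at 25%/35%, and its weakness is that it can miss mitochondria digested before loading. These can settle intact at 35%/50%, apparently because cutting surface proteins releases attached membranes that provide lift. Here only tube A sees the enzyme, and it never enters the gradient. Harvest tube B at the standard position. The beads do not alter which interface it reaches.

1. Combine equal volumes of stock Percoll and double-strength buffer to give 50% Percoll in 0.28 M sucrose. Make the 35% and 25% solutions from this with isotonic buffer, so the organelles neither swell nor shrink.
2. Build the gradient from the bottom with 2 mL of 50%, 2 mL of 35% and 4 mL of 25%. Pipette slowly, since sharp boundaries give compact bands.
3. Resuspend tube B gently and lay it on top with a fresh tip. Rough handling can tear the outer membrane.
4. Centrifuge for one hour at about 42,000 g and 4 °C. Use a swinging-bucket rotor to keep the layers well defined.
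5. Insert a syringe needle through the wall at 25%/35% and remove about 2 mL. Entering from the side avoids the debris above.
6. Add 12 mL of isotonic buffer and spin at 15,000 g for 10 minutes. Dilution thins the Percoll enough for the mitochondria to pellet.
7. Take up the pellet in cold assay buffer and run the routine mitochondrial and contaminant markers, since fragments of other organelles can travel with the band.
8. Read the tube A blot. A protected intermembrane-space protein shows that the starting mitochondria were intact, and you can then proceed to the enzyme assays.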